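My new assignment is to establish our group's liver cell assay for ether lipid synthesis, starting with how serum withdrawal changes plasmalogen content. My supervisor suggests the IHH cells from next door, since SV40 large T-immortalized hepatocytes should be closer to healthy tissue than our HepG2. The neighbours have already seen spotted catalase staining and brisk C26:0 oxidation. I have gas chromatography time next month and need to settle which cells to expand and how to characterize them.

I'll expand control skin fibroblasts. IHH lacks detectable PEX7, the receptor for proteins with peroxisomal targeting signal 2 (PTS2). Alkyl-DHAP synthase and phytanoyl-CoA hydroxylase therefore stay outside the organelle, sharply lowering plasmalogens and α-oxidation. The neighbours' checks would miss this because catalase travels by PTS1 and β-oxidation holds up.

HepG2 suits PTS2 imaging and α-oxidation, but its plasmalogens vary between labs and can be very low. Ours must earn its place at step 4.

I'll examine all three cell types, ideally adding known PEX7-deficient cells.

1. I'll co-stain catalase and thiolase. Catalase spots with diffuse thiolase point to PTS2 alone, whereas two diffuse signals suggest general import failure.

2. I'll blot for thiolase and alkyl-DHAP synthase. Both get trimmed after entry, so precursor bands alone indicate they never arrived.

3. I'll assay α- and β-oxidation with labelled substrates, comparing pmol per hour per mg protein against the controls. Low α-oxidation alone could also mean an isolated hydroxylase defect, but that would spare thiolase import and plasmalogens.

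4. I'll divide C16:0 or C18:0 dimethylacetal by the matching fatty acid methyl ester. Fibroblasts in the same run define normal, and I'll use HepG2 for serum withdrawal only if it is comparable.

5. I'll co-transfect IHH with PTS2-GFP plus either PEX7 or its co-receptor PEX5L, since losing either can block this route. After three days, I expect puncta only with PEX7.

6. I'll immunoblot PEX7 and amplify every exon. Absent protein and failure of exon 1 alone would fit the suspected deletion.

Knowledge of this defect comes from a single stock, so these tests could clear ours, and I won't assume it in other immortalized hepatocyte lines. Adding PEX7 back is only known to restore import. I would need to demonstrate metabolic recovery before calling complemented cells normal.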